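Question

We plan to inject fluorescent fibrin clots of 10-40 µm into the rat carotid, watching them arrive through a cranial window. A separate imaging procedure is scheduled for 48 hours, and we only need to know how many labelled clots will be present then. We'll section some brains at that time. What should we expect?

Best answer

Expect few or none, although the evidence covers little variety in clot preparation.

One late count of something degradable usually raises a flag, because removal hides how much was there earlier. In rats, these clots can vanish from vessels and parenchyma within a day, which would ruin a count intended to show where they lodged or how they left.

That error needs a question about the past. Yours concerns only what remains at 48 hours, so any clearance belongs in the answer, and you will already have seen that delivery worked. Section at 48 hours as planned, search vessels and parenchyma, and report the count with the amount of tissue examined.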